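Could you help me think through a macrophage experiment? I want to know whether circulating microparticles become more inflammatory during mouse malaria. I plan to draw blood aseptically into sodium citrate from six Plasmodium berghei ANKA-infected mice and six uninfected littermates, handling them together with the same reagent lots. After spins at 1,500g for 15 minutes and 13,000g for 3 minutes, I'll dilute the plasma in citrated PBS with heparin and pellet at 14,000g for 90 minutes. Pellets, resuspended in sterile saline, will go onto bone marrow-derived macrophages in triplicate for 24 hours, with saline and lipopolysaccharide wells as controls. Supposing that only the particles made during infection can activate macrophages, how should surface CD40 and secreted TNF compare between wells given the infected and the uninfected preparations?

Let's start with what the readouts respond to. CD40 and TNF both rise when macrophages sense inflammatory material, and neither tells us what that material was. So we should ask what we would see if the particles were inert.

Endotoxin is the obvious alternative, since very little can induce both. To create a difference between groups, though, it would have to enter the infected preparations preferentially. We are drawing blood aseptically and processing both groups together with the same lots, so contamination should affect both, lifting the uninfected wells above saline too. Infection might let some bacterial products cross the gut, but these would have to reach the wells in active amounts after dilution and pelleting. That is possible, but unlikely to dominate. An endotoxin assay or a polymyxin B comparison would check it.

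What else travels with the pellet? The first two spins remove cells, platelets and most free parasites and larger haemozoin aggregates. Soluble plasma cytokines, citrate and heparin mostly leave with the final supernatant. For carried-over TNF to imitate secretion, a substantial amount would have to survive that removal and dilution into the culture, and it would not simply appear as extra CD40 in the assay. Some small parasite debris could remain, which matters for identifying the active component but gives us no reason to expect a reversed or hidden response.

Under your supposition, we should see clearly higher surface CD40 and secreted TNF with the infected preparations, while the uninfected preparations stay at or near saline. Lipopolysaccharide should raise both, confirming that the cells respond. Infection may also increase particle numbers, so equal plasma volumes compare activity per volume of plasma. To say that each particle is more inflammatory, we would also compare matched particle counts.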